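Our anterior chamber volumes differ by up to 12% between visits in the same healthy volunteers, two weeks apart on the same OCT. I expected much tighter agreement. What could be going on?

My best bet is a difference in pupil size or accommodation between visits, since both reshape the iris and accommodation moves the lens forward. A 12% difference is larger than I would expect under controlled conditions, where most eyes should agree within about 5%. Use the same darkened room, allow three to five minutes of adaptation, set the fixation target for distance, and book the same time of day.

Next comes segmentation error, especially where lids or lashes hide the superior cornea. Inspect every radial slice in the worst pairs, correct the outlines and scleral spurs, and hold the lids against the orbital rim when rescanning. Decentration or movement is the third candidate, so check for a centred corneal reflex and keep the scan pattern identical.

To separate these, plot the change in volume against the changes in pupil diameter and central chamber depth. An association with pupil size points to lighting, while shallower depth with a thicker lens suggests accommodation. If both are stable, suspect outlines or alignment.

Then scan ten volunteers three times in one sitting, repositioning between scans. Similar scatter within that session implicates acquisition or analysis. If variation persists, average three scans per visit and report Bland-Altman limits of agreement, since your worst pair overstates the typical error.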